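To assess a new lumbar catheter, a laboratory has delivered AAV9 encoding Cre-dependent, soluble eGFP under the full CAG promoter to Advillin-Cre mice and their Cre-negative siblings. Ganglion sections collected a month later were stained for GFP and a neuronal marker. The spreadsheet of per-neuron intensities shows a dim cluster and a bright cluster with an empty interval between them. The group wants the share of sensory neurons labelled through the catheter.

A neuron's measured intensity is I = B + S, where B is background and S grows with reporter abundance. A cutoff identifies expressing cells provided that S greatly exceeds the spread of B.

For scarce membrane fusions like tagged GluCl, this condition can fail despite antibody staining, making hybridisation for the transcript the better readout. Here, free eGFP accumulates throughout the cell, and the gap between clusters shows ample separation.

Therefore, keep the immunostaining and place the cutoff in that gap. For each animal, including the injected Cre-negative controls, calculate f = bright neurons / all neurons.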